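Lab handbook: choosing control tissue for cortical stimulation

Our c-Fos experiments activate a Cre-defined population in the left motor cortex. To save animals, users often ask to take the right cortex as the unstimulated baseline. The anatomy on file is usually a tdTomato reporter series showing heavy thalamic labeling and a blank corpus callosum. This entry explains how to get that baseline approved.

This baseline assumes that the stimulated cells send nothing across. If they do, it may shift with stimulation and distort your effect. Reporter crosses can show one pathway brightly and miss another completely, so test the assumption first.

1. Inject a strong Cre-dependent GFP virus on the left only, so that incoming axons stand out on the right. Start with 200 nL of AAV2-CAG-Flex-ArchT-GFP and wait three to four weeks.
2. Include large injections and cover every area you will stimulate, because small injections can miss crossing fibers and areas differ.
3. Confirm that green somata are red and confined to the intended layer and side, because stray cells contribute misleading axons.
4. Examine serial sections of the right cortex, mirror region first, as well as the callosum. Branches can be detectable where the crossing is not.
5. If you find axons, use separate control animals. Otherwise, record the sites and sizes tested, since the negative applies only to those. Indirect activation remains possible.

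The evidence for this precaution comes from one Cre line, so check each new line directly.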